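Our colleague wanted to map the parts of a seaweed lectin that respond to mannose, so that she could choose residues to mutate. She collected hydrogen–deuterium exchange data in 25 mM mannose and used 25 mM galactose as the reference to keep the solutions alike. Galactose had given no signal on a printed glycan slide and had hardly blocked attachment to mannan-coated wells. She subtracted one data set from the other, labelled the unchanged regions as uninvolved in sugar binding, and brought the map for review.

The map depends on the reference protein being empty, and neither screen establishes that. Printed sugars are usually linked through the anomeric carbon, while the well assay detects competition only where mannan binds. A separate site enclosing the free anomeric hydroxyl is invisible to both and could hold galactose as tightly as the main site holds mannose. Protection shared by the two complexes would then cancel, and protection by galactose alone would look like loosening by mannose. The frequency of such sites is unknown.

Before ordering mutants, she should do the following.

1. Measure binding of free galactose, mannose and several alternative reference sugars by isothermal titration calorimetry. Load about 50 µM lectin and make twenty 2 µL injections of 20–50 mM sugar in identical buffer. Subtract sugar-into-buffer blanks, and adjust concentrations to end at several times Kd.
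2. Check the fits. When c = n[protein]/Kd is under about 1, the site number n is unreliable, so refit with several plausible fixed values and make sure Kd changes little.
3. Express each sugar's IC50 and Kd relative to those of mannose. Shared sites should give ratios within a few fold, whereas a far greater IC50 ratio suggests another site.
4. Follow up a discrepancy by repeating the titration with saturating mannose in cell and syringe. Binding at an independent site should survive.
5. Select a reference whose occupancy, [sugar]/(Kd + [sugar]), is negligible at 25 mM. Even a Kd of 100 mm gives 20%. Verify apparently silent sugars at a second temperature, because little heat need not mean little binding.

If galactose proves inert, her subtraction stands. If it binds, she needs a new reference data set. Lacking a calorimeter, she should compare several dissimilar sugars over a range of concentrations against buffer alone before subtracting, and leave galactose affinity described as undetermined.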